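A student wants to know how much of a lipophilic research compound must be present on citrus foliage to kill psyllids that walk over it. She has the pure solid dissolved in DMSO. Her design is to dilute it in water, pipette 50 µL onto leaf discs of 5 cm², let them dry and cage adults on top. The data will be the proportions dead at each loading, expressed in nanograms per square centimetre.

Each death in a residue assay follows a chain of transfers: liquid spreads over leaf wax, dries to a deposit, rubs onto an insect and yields compound that crosses its cuticle. Write the absorbed dose as kL, where L is the loading and k summarizes those transfers. If half the insects die at an absorbed dose D, the measured median lethal loading is D/k.

A small k therefore looks exactly like a weak compound. Dissolving the solid in DMSO does not ensure a large k, and raising L achieves little when k is near zero. A trace of nonionic surfactant can make an otherwise ineffective residue active at far lower loadings, probably by improving spreading and uptake. The procedure follows from attending to k first.

1. Prepare water containing 0.01% (v/v) Tween-80, and use it for every treatment and control.
2. Calculate concentration in µg/mL as loading in ng/cm² times area in cm², divided by volume in µL. Here, 100 ng/cm² requires 10 µg/mL.
3. Make a DMSO stock at a thousand times each final concentration and dilute it thousandfold into the Tween solution. Give controls the same 0.1% DMSO.
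4. Apply, let dry and confine the insects to the treated surface.
5. Record intoxication and death separately at 24, 48 and 72 hours, since residues may need two days to kill.
6. Check that control mortality is under 10%. With treated and control proportions dead T and C, fit (T − C)/(1 − C) against loading, and report the vehicle.

Support comes from few compounds, and neither the mechanism nor the best surfactant level is established. Check the benefit using equal loadings with and without Tween-80, each with its own control. If neither works, try other adjuvants or heavier deposits.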